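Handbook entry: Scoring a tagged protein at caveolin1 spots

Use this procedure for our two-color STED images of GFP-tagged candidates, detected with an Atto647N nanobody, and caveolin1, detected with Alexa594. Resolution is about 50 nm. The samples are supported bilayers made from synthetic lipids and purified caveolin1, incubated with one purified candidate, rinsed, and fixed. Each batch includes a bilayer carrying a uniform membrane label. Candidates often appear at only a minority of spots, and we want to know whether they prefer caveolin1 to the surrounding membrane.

In cell membranes, caveolae often adjoin clathrin-coated structures. A protein on a clathrin rim can then overlap about a fifth of caveolae, as a real partner of a subset might, and pass both randomization and membrane controls. Such samples need clathrin as a third color, with each caveola scored by its distance from a coat. These bilayers are made from purified components and contain no clathrin, so the usual two-color analysis is appropriate.

1. Check channel alignment with multicolor beads and bleed-through with singly labeled bilayers. An offset can hide overlap, while leakage can create it.
2. Set the background threshold on a bilayer stained without the candidate. This accounts for nanobody that sticks by itself.
3. Detect caveolin1 spots with the candidate channel hidden, so that your expectations do not influence the selection.
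4. Count spots with above-background candidate signal within about 75 nm of the center, and divide by the total number of spots. This gives the occupancy.
5. Randomize candidate positions repeatedly within the intact bilayer and recalculate occupancy. This estimates the overlap expected from density alone.
6. Examine the uniform membrane label at caveolin1 spots, because folds or attached vesicles can make any membrane-bound protein look enriched.
7. Align and average about 100 spots and compare the radial profiles of both channels. Look at single spots as well, since an average weakens a signal present in only a few.
8. Report a preference for caveolin1 spots if the signal follows them, exceeds chance, and is not explained by extra membrane. Repeat with independent preparations to check that it holds.

Limit the conclusion to this reconstituted system. A caveolin1 spot does not establish that a curved caveola has formed, and a negative result cannot exclude weak binding lost during rinsing.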